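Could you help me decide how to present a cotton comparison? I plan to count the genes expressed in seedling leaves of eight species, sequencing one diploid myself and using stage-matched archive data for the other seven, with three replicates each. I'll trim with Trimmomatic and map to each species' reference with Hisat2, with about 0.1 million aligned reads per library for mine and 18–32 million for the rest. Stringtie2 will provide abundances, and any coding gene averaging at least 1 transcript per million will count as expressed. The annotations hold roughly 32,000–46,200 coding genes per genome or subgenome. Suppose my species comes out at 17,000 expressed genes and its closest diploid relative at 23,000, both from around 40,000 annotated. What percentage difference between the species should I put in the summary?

Your 0.1 million aligned reads per library are 180 to 320 times fewer than the others have. Is that still enough for a cutoff of 1 transcript per million (TPM)? An average-length gene at that level would yield roughly 18–32 reads in an archive library, but only 0.1 in yours. Across three replicates, you would have about a 26% chance of seeing it at all, rising to only about 60% at 3 TPM and 78% at 5 TPM. Thousands of leaf genes lie in this range, and normalisation cannot recover a gene with no reads. The loss falls on your species and could explain much or all of the 6,000-gene gap.

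Don't put a species difference in the summary, although the arithmetic gives 26% fewer. Sequence your libraries to around 20 million aligned reads each and recount. If that is impossible, repeatedly subsample the others to 0.1 million, rerun the quantification, and present the results as genes detected at that shallow, matched depth.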